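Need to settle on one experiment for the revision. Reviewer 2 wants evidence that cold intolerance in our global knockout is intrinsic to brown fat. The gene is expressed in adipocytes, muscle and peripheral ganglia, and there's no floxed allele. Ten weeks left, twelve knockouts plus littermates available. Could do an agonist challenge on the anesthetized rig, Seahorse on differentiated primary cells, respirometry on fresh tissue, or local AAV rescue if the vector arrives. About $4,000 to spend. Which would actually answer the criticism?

I'd do Seahorse on differentiated primary brown adipocytes. Cells grown outside the animal are free of nerves, muscle and thermal history, so a defect there is the most direct evidence you can get in time that the problem is intrinsic.

1. In week one, isolate interscapular stromal vascular cells from two knockouts and two sex-matched littermates as a pilot. Adult precursors differentiate less well than neonatal ones, so use your youngest mice.

2. Over weeks three to seven, prepare six more of each genotype in at least three paired batches, keeping animals separate. That leaves four knockouts in reserve. Differentiate for about seven days with a standard brown cocktail including T3 and rosiglitazone.

3. Measure basal respiration, then inject oligomycin, norepinephrine or isoproterenol (about 1 µM), titrated FCCP, and rotenone with antimycin. Include 2% fatty acid free BSA, because released fatty acids otherwise uncouple independently of UCP1, and titrate the inhibitors in that medium.

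4. Make the agonist-induced rise after oligomycin your main endpoint, with mouse as the replicate. Show lipid accumulation, FABP4 and UCP1 in parallel wells, so the reviewer can distinguish poor differentiation from defective thermogenesis.

With access to an instrument, this should fit your budget. Freeze a small piece of each depot for UCP1 protein, too.

I'd skip the anesthetized challenge. If losing the gene in ganglia impairs sympathetic function body-wide, you could see a large deficit with normal brown fat, probably because the heart and lungs can't raise oxygen delivery enough under anesthesia. And although the agonist bypasses the nerves to fat, a weak response could still reflect tissue that has been understimulated for life. Fresh tissue respirometry avoids the first problem but shares the second, and is my fallback if the pilot cultures fail. AAV rescue would best link brown fat to the cold intolerance itself, but I'd only choose it with a validated, adipocyte-specific vector already in hand.

If the cells are defective, claim a cell-autonomous defect that probably contributes to cold intolerance, without excluding muscle or nerves. If they differentiate and respond normally, soften the claim and use the spare mice to examine sympathetic innervation. If the reviewer insists on an agonist challenge, run it awake, with acclimation and a prior saline injection to control for handling.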